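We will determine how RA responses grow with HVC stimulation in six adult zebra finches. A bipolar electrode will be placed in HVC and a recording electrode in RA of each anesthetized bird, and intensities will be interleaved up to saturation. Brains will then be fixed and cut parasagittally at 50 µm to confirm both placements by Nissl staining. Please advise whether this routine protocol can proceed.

Whenever a maximal response through a long pathway is paired with a standard sectioning plane, I check whether the blade could remove part of that response. Fibers that pass out of a section can no longer carry a signal to their target. This probably explains why parasagittal slices appear to retain less HVC input to RA than those cut on a 26° ramp, dorsal side down.

Such a loss requires the cut to precede the measurement. Your recordings are made with the tract intact, and the sections need only show where each electrode sat. Parasagittal sections will do that well, so proceed as written.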